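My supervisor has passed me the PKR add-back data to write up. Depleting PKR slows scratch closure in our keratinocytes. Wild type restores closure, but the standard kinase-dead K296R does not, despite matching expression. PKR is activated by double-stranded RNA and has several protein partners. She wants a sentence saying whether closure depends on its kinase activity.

I can only write that K296R did not rescue. However familiar and well expressed, it might also have altered conformation or binding, as might another active-site mutant.

I need inactivity from another domain, so I will substitute one residue that directly contacts the activating RNA, match expression, and measure both kinase activity and closure. If this variant rescues and survives careful checks for residual activity, it argues that catalysis is unnecessary, outweighing K296R. If both routes fail, I will call a catalytic requirement more plausible but unproven.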